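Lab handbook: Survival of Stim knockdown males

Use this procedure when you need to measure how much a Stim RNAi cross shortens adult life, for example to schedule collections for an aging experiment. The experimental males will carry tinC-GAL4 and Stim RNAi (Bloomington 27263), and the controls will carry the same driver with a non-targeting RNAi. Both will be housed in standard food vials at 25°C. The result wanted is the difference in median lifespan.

1. Collect males on the day of eclosion and leave them intact. Wing damage inflates the lifespan deficit when Stim or Orai is knocked down with 4xhand-GAL4, because carrying blistered or torn wings causes much of the early death in those males. This cross uses tinC-GAL4, which spares the wings, so the ordinary assay is right.

2. Assign 20–30 males to each genotype, with up to ten per vial. Matching the density gives both groups the same living conditions.

3. Keep the vials together at 25°C, because temperature affects both lifespan and GAL4 activity.

4. Record deaths and transfer survivors to fresh food every three days until all have died. Regular transfers keep deteriorating food from shortening life.

5. Obtain three independent survival curves, so that the estimate does not rest on one batch.

6. Subtract the knockdown median from the control median for each replicate. Report that difference as the lifespan cost of the cross, and use the curves to schedule your collections.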